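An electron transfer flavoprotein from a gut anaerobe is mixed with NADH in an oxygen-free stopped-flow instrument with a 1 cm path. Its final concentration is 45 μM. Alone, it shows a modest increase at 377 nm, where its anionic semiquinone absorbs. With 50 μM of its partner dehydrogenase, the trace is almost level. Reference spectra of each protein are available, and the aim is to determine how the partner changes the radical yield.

The partner is concentrated enough to bind much of the flavoprotein, yet every reference describes an unbound protein.

After accounting for NADH, hydroquinone and partner absorbance, Beer's law gives ΔA = lΔεS, where l is path length, S is radical concentration and Δε is semiquinone minus oxidized absorptivity. If a fraction f of the radical is bound and its absorptivity shifts by δ, then ΔA = lS(Δε + fδ). The usual analysis therefore returns

S(apparent) = S(1 + fδ/Δε).

With negative δ, apparent yield can fall while true yield rises. For Δε = 6 mM⁻¹ cm⁻¹, losing just 0.03 absorbance hides 5 μM.

Two unknowns require two measurements. To obtain fδ, mix preformed semiquinone with partner at working concentrations without additional reductant, subtract the dilution-corrected separate spectra, and divide by lS. Verify that the partner remains oxidized and that electron paramagnetic resonance (EPR) shows conserved spins.

To obtain the reaction's S, freeze endpoints with and without partner and calibrate their background-corrected, nonsaturated EPR double integrals against spin standards. Report these yields. Because the precedent is a single protein pair, δ must be measured, and it may explain only part of the flattening.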